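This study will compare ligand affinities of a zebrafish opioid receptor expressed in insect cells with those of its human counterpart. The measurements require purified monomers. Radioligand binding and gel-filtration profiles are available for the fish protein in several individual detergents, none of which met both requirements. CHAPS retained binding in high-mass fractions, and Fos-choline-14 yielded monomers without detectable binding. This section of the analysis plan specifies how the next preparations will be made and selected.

The customary approach is to replace most of the harsh detergent with the mild one, but abundant CHAPS can restore oligomers whose binding looks like success. We will instead limit CHAPS to 0.1%, below its critical micelle concentration, and let Fos-choline-14 supply micelles at 0.25% for extraction and 0.1% for chromatography. Further trials will vary only CHAPS, never exceeding Fos-choline-14 by weight, to find the smallest amount that sustains monomer binding. Because these values derive solely from melatonin receptor MT1, we will verify particle size by negative-stain microscopy before comparing affinities.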